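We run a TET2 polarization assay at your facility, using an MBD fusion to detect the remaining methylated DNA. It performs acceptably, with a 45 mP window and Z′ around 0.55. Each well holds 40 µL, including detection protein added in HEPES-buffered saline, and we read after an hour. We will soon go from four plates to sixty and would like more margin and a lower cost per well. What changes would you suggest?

I'd move to 15 to 20 µL in black, low-volume, nonbinding 384-well plates at the same concentrations, roughly halving reagent cost.

For margin, try raising the salt in the detection buffer, since nonspecific binding to oxidized DNA can narrow the window. Titrate protein to several micromolar against methylated and fully oxidized probe at 150, 300 and 400 mM final NaCl with 0.01% Tween 20. Choose the least protein giving near-maximal separation. If the window stays small, try a shorter duplex or a tandem MBD. Tandem MBD1 may need around 300 mM to discriminate, though this may not hold in every setup, so recheck selectivity.

Across sixty plates, timing matters more, so stop TET2 with about 1 mM EDTA in the detection mix and confirm that readings hold for several hours. Make iron and ascorbate fresh, include sixteen of each control per plate, and pilot a few plates first.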